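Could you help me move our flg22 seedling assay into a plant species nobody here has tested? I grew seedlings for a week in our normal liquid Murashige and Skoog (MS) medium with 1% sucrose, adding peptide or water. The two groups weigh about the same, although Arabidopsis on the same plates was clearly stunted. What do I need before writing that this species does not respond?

Test your medium first. In poppy, 1% sucrose can conceal growth inhibition, and Arabidopsis responds despite the sugar, so your control only verifies the peptide. The evidence is limited to poppy, so check your species directly.

Cross 0% and 1% sucrose with water and 5 µM flg22, keeping MS strength and medium replacement identical. Weigh at least eight seedlings per group after five to seven days, and repeat independently. If treated seedlings fall behind healthy mocks only without sucrose, adopt that medium and describe your earlier negative result as medium-dependent.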